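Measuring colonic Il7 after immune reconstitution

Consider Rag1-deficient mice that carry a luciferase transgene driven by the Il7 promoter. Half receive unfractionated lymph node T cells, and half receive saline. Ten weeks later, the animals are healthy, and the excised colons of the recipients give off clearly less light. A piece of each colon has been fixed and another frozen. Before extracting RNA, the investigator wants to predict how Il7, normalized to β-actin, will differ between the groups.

Expect a modest rise, even though the colon is dimmer. Light reflects producer number multiplied by promoter activity per producer. In qPCR, producer number largely cancels, because the epithelium that makes Il7 also supplies much of the β-actin.

Without T cells, surplus IL-7 expands this epithelium while apparently repressing Il7 through the IL-7 receptor. Transferred T cells consume the surplus. The hyperplasia recedes, which lowers light, and repression eases, which raises Il7/β-actin.

Test number and expression separately. In the fixed tissue, measure crypt height, producers per crypt and the Ki67-positive fraction. Divide the fold change in light by the fold change in producer number. This rough per-cell estimate should move in the same direction as qPCR.

Inspect the sections for colitis too, since leukocyte RNA can hide the rise. Feedback is inferred from genetic controls and bulk mRNA, so establishing increased transcription requires nascent RNA from sorted producers. Results are mixed across laboratories, and you should confirm both directions in your own colony.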